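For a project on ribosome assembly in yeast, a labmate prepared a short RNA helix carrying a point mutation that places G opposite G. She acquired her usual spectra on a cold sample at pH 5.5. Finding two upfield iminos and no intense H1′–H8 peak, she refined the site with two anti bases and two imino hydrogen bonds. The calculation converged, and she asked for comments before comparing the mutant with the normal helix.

Convergence shows only that the restraints can be satisfied, and these ones do not follow from the data. A stationary syn guanine gives an H1′–H8 NOE around tenfold stronger than an anti one, but slow to intermediate exchange between syn–anti and anti–syn can erase that contrast. In a cold, acidic sample, an imino also needs no hydrogen bond to be seen.

First, she should redraw the site as an exchanging Hoogsteen pair. The anti base donates from its imino to O6 and from its amino group to N7 of the syn base, whose own imino stays exposed.

Second, she should search for broadened aromatic and NOESY signals and additional neighboring iminos, and stop deriving distances from anything broadened. If the flanks are symmetric, each mismatch imino peak belongs to a state shared by both residues. If they are not, one orientation may dominate.

Third comes the decisive experiment, which is to replace one guanine with N1-methylguanosine. The methyl blocks imino donation yet is accommodated on the syn side, so the swapping stops. She could alternatively favor syn with 8-bromoguanosine.

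Fourth, she should measure aromatic carbon–proton correlations. Syn places C8 around 4 ppm downfield of helical anti values, and an H1′–H8 NOE approaching cytosine H5–H6 confirms it. An unchanged C1′ shift does not rule out syn in RNA.

Fifth, she must show that the trapped state existed beforehand. Methylation should remove the syn imino and leave the others almost untouched. If many move, the analogue may be misleading. This control matters because trapping has been demonstrated in only a few short duplexes in mildly acidic buffer.

Finally, she should refine the two orientations independently, permitting trans α and γ torsions and a C3′-endo sugar on the syn residue. The short C1′–C1′ spacing of purine–pyrimidine Hoogsteen pairs should not be enforced. Both models can then be compared with the normal helix.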